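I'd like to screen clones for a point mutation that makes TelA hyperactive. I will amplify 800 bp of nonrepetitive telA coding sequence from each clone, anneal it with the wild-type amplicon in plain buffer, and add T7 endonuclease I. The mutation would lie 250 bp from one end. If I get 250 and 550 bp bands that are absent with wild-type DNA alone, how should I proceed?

The usual move is to read those bands as cleavage at a mismatch, and that is right here. Extra care is needed when this nuclease cuts Holliday junctions that hyperactive TelA has formed at inverted repeats, because it can release mainly single arms instead of two-arm products. Your tubes hold nonrepetitive duplex DNA and no TelA protein, so those junctions cannot form. The two fragments sum to 800 bp and place a mismatch at the intended position. Pick the positive clones and sequence them to confirm the change.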